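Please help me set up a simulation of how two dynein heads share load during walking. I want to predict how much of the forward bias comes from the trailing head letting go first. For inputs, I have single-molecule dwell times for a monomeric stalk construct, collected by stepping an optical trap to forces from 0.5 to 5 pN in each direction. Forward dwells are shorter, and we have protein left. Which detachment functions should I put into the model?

The natural first move is to fit your dwell times against force and feed both fits into the simulation. However, the predicted bias would inherit any asymmetry created by the trap steps. Abrupt loading can raise forward release rates even where gradual loading reveals no directional preference, and trimming the earliest dwells cannot correct that. Establish the inputs first.

1. Remeasure the remaining protein with a motionless trap, running the stage back and forth at constant speed for about 5–6 pN/s. Pair 0.025 pN/nm with 225 nm/s for a weak binder, or 0.06 pN/nm with 90 nm/s for a strong one.
2. Retain bonds formed without load, discarding reattachments made while the bead is still returning to center.
3. Determine r(F), the real loading rate, from straight-line fits over the 200 ms preceding each break. The nominal value is too high because the linkage stretches.
4. Convert each direction's breaks into k(F) = r(F)p(F)/S(F), where p is the probability density of breaking forces and S is the share unbroken at F.
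5. Bootstrap both curves, and test the forward against the backward force distribution with a Kolmogorov–Smirnov test.
6. Run the complete motor domain without nucleotide, expecting backward rupture forces roughly one and a half to two times the forward ones. Check low-force rates against unloaded fluorescence lifetimes, bearing in mind that the trap's vertical pull may shorten binding.
7. Verify the fragment's registry by cross-linking its helices and comparing it with an equivalently cross-linked motor domain.
8. Compare step and ramp rates within each direction. Where they match, either can supply the model. If they conflict, label the asymmetry protocol dependent and vary the step's rise time.

Then simulate with the ramp curves, giving each head a release probability of 1 − exp(−k(F)Δt) per short time interval Δt. Repeat across bootstrap samples to put an interval on the bias. If you also want to model sudden loading between heads, treat the step rates as a separate scenario. This discrepancy has been seen in only one dynein fragment and its cause is unsettled, so the comparison in step 8 tells you whether it affects your prediction.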